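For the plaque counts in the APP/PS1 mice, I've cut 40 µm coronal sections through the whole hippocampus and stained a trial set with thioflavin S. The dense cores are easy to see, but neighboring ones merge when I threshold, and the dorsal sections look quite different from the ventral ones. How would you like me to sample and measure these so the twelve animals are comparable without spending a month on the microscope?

I'd make percent thioflavin S-positive area your main measure, because merged cores barely affect it.

- Take every sixth section (240 µm apart) from a random start, giving roughly 10 to 12 per mouse, and stain in batches balanced across groups.
- Tile one hippocampus at 10× with fixed, unsaturated exposure, using a slide scanner if available.
- Working blind, outline the hippocampus in QuPath or Fiji and apply one background correction, threshold and minimum size.
- Divide summed plaque area by summed hippocampal area for each animal, also reporting dorsal and ventral values using atlas landmarks.

If you need counts, add watershed splitting and check a few sections by hand. Save the optical fractionator for absolute numbers. Try two animals first to settle the settings, and the rest should take about a week.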